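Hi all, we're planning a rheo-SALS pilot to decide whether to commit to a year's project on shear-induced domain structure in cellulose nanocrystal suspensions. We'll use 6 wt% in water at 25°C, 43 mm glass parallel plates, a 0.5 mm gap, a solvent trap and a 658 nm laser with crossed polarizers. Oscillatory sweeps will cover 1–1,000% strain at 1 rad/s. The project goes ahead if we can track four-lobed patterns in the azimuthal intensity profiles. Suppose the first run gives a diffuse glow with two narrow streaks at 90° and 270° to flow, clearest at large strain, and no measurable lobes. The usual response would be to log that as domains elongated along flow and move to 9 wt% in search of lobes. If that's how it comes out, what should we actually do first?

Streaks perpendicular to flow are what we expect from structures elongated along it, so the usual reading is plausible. Our beam also crosses two glass plates and other optics, though, where scratches, dirt or reflections can make streaks. Could those look clearest at large strain too? They could, because shear changes the suspension's birefringence and hence the light passing the analyzer, while larger oscillations carry more glass through the beam. Strain dependence therefore cannot tell us where the streaks originate, and neither would seeing them again at 9 wt%. We need images without the sample.

One clean image would clear only the patch of glass it crossed, and unloading or reseating a plate may change that patch. The lower plate needs deliberate attention, since the sweep never moves it.

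So we should first record sample-free images at several rotations of both the lower and upper plates, keeping the run's beam position, polarizers, exposure and gain. Streaks in those images are instrumental, and any that come and go with rotation implicate the plate. In that case we clean or reposition the glass, mask any remaining artifact sectors identically across images, and repeat 6 wt%, since stray light may have hidden weak lobes. If every blank is clean and the streaks return after reloading, aligned structure becomes a reasonable reading and we can try 9 wt%. Until then, we log their origin as undetermined.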